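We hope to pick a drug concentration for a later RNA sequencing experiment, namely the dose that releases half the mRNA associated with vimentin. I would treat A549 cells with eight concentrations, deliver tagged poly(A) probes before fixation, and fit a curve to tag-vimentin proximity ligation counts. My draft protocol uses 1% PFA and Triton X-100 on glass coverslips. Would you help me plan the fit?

The midpoint is only as reliable as the gap between your vehicle signal and background, and your draft narrows that gap. Methanol and acetone yield more poly(A)-vimentin puncta than 1% PFA and Triton, including PFA in microtubule-stabilizing buffer. The two give comparable probe volumes and filament staining, so evaluate your pilot by its puncta.

Rest the cells in growth medium for 15 minutes after delivery, maintaining their drug dose. Then use 10 minutes of methanol and 2 minutes of acetone, both chilled, at every concentration. Verify that signal almost disappears with untagged probes and after vimentin depolymerization with 6 mM acrylamide for 4 hours.

For each whole-cell stack, divide puncta by probe volume. Express each dose as (dose mean − untagged mean) / (vehicle mean − untagged mean), and fit a sigmoid against log concentration.

Solvent-treated counts could include RNA deposited on filaments during fixation. Choose the concentration where the curve crosses 0.5, provided the vimentin network is intact there, and call it the dose that halves the proximity signal.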